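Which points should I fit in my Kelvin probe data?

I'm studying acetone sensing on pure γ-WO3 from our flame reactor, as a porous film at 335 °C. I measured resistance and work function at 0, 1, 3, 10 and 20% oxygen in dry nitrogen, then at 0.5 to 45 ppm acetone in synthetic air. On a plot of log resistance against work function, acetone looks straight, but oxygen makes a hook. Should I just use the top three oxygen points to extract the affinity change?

No. Choosing three points would amount to choosing your answer, since another subset could change both its size and its sign. An oxygen reference is usable only when R and φ rise together reversibly and give a straight ln R versus φ plot. Publish the hook as it is, unfitted.

Flame-made, undoped γ-WO3 can behave this way even in properly dried gas. Oxygen may be sticking as molecules and changing the surface dipole, though there is little direct evidence. Run SnO2 through the same sequence to rule out your equipment.

Your acetone line tells you more about transduction, because oxygen stayed constant. Fit it by itself with ln(R/R_air) = Δφ/(mkT), taking kT as about 52 meV, and report m. Something around one fits the depletion picture, although a proportional dipole effect could be buried in it.

For affinity, quote a range from Δχ = Δφ − m_ref·kT·ln(R/R_air) using plausible reference slopes, assuming the bulk is unchanged. Don't simply set m_ref to one. If it were really 1.25, you would invent an affinity decrease of 30 meV for every tenfold resistance drop.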